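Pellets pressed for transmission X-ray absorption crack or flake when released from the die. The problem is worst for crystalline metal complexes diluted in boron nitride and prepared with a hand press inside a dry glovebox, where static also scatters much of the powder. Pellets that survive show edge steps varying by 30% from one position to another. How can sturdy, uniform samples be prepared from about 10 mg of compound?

Grind much finer, add a binder and use a smaller die. Coarse crystals most likely cause both the uneven edge steps and the weak spots, and boron nitride binds poorly.

- Grind the compound alone in agate until it no longer sparkles, then add diluent in portions and mix for five to ten minutes.
- Replace some or all of the boron nitride with polyethylene powder, vacuum-dried at about 60 °C. Cellulose presses better, but only suits compounds that tolerate hydroxyl groups.
- Use a 7 mm die with 40 to 50 mg in total. Calculate the loading for an edge step near 1 and total absorption below about 2.5.
- Press gently, at around half a ton, hold for a minute and release slowly. Splitting into layers suggests excess pressure or fast release, crumbling suggests too little binder or pressure, and chipped rims suggest a dirty or scored die.
- Control static with an ionizer or antistatic gun, metal spatulas and aluminum foil in place of plastic weighing boats.

Practice on a cheap crystalline compound first. At the beamline, scan across each pellet just above the edge, aiming for variation within about 5%.

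If pellets still break, or the compound reacts with binders, tamp the boron nitride mixture into a slotted metal holder and seal it between polyimide windows. This avoids ejection altogether.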